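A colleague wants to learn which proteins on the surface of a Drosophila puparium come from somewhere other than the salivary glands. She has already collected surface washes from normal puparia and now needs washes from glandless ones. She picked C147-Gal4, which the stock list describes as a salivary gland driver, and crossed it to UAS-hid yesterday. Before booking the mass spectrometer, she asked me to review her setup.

Each wash comes from an animal that has survived larval life with hid active wherever its driver is expressed. C147, like AB1, T155 and 34B, leaves no surviving larvae with hid, probably because it also acts in vital tissues. She should remake the cross with GawB-derived hsp70-Gal4 and apply no heat shock. That driver is constitutively active in larval salivary glands, so it removes them while permitting pupariation on fresh, moist yeast paste. She should rear at 25°C, always stay below 30°C to avoid body-wide induction, and confirm gland loss before booking.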